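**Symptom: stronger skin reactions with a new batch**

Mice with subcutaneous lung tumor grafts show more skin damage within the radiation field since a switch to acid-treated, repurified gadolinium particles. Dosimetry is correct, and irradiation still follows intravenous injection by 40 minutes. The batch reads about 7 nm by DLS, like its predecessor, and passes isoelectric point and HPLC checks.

This pattern can arise when processing removes the smallest particles, slowing renal clearance so that irradiation catches the rest in circulation. Routine checks can miss the 1–2 nm shift. This cause is unproven, so test it.

Size both batches by Taylor dispersion. Whatever the sizes, track gadolinium in blood, skin and tumor after a treatment dose, sampling at least three mice per batch at 40 minutes, 1, 4 and 24 hours, and a week. Move irradiation to when blood and skin levels have subsided but the tumor retains plenty.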